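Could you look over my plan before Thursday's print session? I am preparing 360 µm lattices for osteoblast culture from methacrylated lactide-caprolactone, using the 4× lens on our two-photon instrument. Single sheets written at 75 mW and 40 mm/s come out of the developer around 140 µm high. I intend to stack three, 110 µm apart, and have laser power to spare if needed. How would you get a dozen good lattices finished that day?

Spend the morning on 100 × 100 × 360 µm blocks, spacing their sheets 10, 20, 30 µm apart and so on through 110 µm. Develop them, measure them sideways, and keep the widest setting that consistently stands intact near 360 µm.

Sheet height can suggest roughly five times the workable spacing, so your three-sheet lattices could collapse or disappear despite overlapping. That ratio is known from just one system, hence the blocks. Spare power and slower scans are unlikely to compensate. Meet your deadline by speeding up the scan afterwards, rechecking a developed lattice.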